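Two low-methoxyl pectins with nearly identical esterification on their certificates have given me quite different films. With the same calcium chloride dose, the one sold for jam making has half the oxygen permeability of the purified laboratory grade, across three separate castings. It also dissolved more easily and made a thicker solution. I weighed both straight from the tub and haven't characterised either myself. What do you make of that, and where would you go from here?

My best bet is that the jam pectin contains more than pectin. Such products usually include sugar and often buffer or calcium salts, none of which shows in the esterification figure. Sugar would explain the easier dissolving, and added calcium the thicker solution. Buffer could explain the barrier, since calcium chloride can pull unbuffered pectin down to about pH 3.5, where only half its carboxyl groups are charged and able to crosslink.

I would work through these in order:

1. Ask both suppliers for full composition, amidation and molecular weight. Amidation changes the calcium response, and longer chains could also explain the viscosity.
2. Compare pH, conductivity and viscosity in deionised water, then pH again after adding calcium. Higher conductivity suggests salts, and thinning with a little EDTA at constant pH points to calcium.
3. Wash both powders in acidified 70% ethanol, then plain aqueous ethanol until chloride free, and dry them. Recast at equal dry pectin weight, pH and calcium, matching thickness and test humidity. If the gap closes, additives or pH were responsible. If it remains, look to the polymer.
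4. Add the suspected ingredients to the laboratory grade one at a time. Sugar can tighten a fairly dry film, while buffers can make crosslinking more even. If this grade ends up more acidic, try equimolar calcium propionate or acetate, which raise the pH. They don't always improve the barrier, so compare against a chloride control.

If you only need the better barrier, keep using the jam grade, but buy enough of one lot for the whole project.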